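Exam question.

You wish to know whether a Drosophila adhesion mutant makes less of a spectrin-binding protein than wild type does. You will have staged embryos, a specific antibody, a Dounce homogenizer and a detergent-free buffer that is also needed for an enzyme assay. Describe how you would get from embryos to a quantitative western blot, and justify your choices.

Model answer. The important choice is whether to throw anything away between sample and measurement. Material dismissed as waste may contain the target, and if its share varies, the remainder distorts comparisons. In bacterial profiling with the gyrB gene, discarding reads from the related gene parE undercounts precisely those species that yield mostly parE.

Here the tempting waste is the debris pellet. A protein tied to the membrane skeleton may sediment with it, and an adhesion mutation could alter that tie. Extra sedimentation would look like lower expression, and reduced sedimentation like higher expression.

In detergent-free worm homogenates, a mere 1,000 rpm can produce a false twofold loss between genotypes. For fly embryos this is a suspicion to test, so I would treat any spin as a fractionation. I would measure abundance in embryos disrupted and boiled in SDS buffer without clearing. From matched detergent-free homogenates, I would save some input, spin the rest at a recorded g-force, and resuspend each pellet to its supernatant's volume. Loading equal volumes gives pellet and supernatant signals, P and S, whose sum should approximate the input. I would report P/(P + S) for each genotype, and claim less protein only if the uncleared total falls.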